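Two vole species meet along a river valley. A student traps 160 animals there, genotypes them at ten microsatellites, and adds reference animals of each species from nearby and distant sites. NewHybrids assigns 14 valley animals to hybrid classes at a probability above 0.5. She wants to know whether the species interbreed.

**Do 14 calls establish interbreeding?**

No. Recurrent mutation gives separate species alleles of equal length, so ten loci can mislabel roughly a tenth of pure animals. That figure rests on limited evidence, so she needs her own.

**How does she get it?**

She simulates pure genotypes from her references, analyzes them identically, and multiplies the fraction called hybrid by 160. Her count must exceed that expectation beyond its uncertainty.

**What else should hold?**

The calls should persist in Structure (K = 2), in subsets and without references, and ideally be confirmed by thousands of SNPs.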